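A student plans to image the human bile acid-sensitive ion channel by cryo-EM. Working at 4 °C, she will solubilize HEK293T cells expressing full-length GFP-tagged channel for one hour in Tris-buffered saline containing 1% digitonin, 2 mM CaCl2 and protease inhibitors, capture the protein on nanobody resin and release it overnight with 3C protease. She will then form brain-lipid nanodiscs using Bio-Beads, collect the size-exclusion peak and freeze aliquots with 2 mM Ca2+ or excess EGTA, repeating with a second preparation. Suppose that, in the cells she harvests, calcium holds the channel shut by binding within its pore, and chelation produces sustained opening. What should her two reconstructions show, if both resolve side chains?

Her comparison depends on the purified channel still responding to calcium, so the first thing to weigh is whether extraction could leave it permanently unable to gate. Detergents can strip lipids and distort the transmembrane helices in this family. However, digitonin is among the mildest, she is extracting cold with the stabilising calcium present, and the full-length protein goes back into lipid before she chelates. Size exclusion also removes aggregates and dissociated subunits. Damage would have to lock most of the remaining trimers in one well-ordered but unresponsive shape. The maps won't measure conduction, but nothing here makes that outcome likely.

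The other question is whether the channel would open and then desensitise before freezing, as its acid-sensing relatives do. You have specified that chelation gives sustained opening, so the seconds to minutes needed to make a grid should leave a substantial open population. Excess EGTA at the pH of Tris-buffered saline takes free calcium to submicromolar levels, and both faces of a nanodisc are exposed, so there is no compartment in which calcium could be retained.

I would therefore expect two different pore conformations of the same trimer. With 2 mM Ca2+, she should see a closed pore, too constricted to pass sodium, with density for calcium on or near the threefold axis. It will most likely be coordinated by acidic side chains from the pore-lining second transmembrane helices, towards the extracellular end. With EGTA, that density should be absent, the coordinating side chains should have moved apart, and the helices should have shifted to widen the gate into an open or open-like pathway. The large extracellular domain will probably change much less, with some adjustment in the linkers leading to the membrane. Loss of the density together with widening would support both its assignment as calcium and its role in holding the channel shut.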